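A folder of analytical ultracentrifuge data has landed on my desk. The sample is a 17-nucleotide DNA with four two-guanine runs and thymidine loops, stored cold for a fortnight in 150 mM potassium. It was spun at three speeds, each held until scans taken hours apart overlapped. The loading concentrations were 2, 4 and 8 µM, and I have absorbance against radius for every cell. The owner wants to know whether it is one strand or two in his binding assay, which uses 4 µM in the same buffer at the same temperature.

Could the fold fool me here? With these short quadruplexes, trouble comes when strand number is inferred from how fast something moves. On a native gel, loop topology can slow a monomer until it lies behind the unfolded strand and looks like a dimer.

But these scans had stopped changing at each speed, so the cells were at sedimentation equilibrium. Friction affects how long that state takes to reach, while the final gradient depends on buoyant mass. A chair and a basket of equal buoyant mass give the same profile. The standard mass analysis therefore answers the question.

I will start by subtracting the baseline and discarding points near the meniscus, near the cell bottom and outside the detector's linear range. Then I will plot the natural logarithm of absorbance against radius squared. A single ideal species gives a straight line, and its molar mass is:

M = 2RT × slope / [(1 − v̄ρ)ω²]

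Here R is the gas constant, T is absolute temperature, ω is angular speed in radians per second, ρ is buffer density and v̄ is partial specific volume, all in consistent units. I will use about 0.55 mL/g for v̄ and vary it modestly to see the effect. That uncertainty is far too small to turn one strand into two.

Next I will fit all speeds and loadings together, inspect the residuals and divide the fitted mass by the calculated mass of one strand. A ratio near one means a monomer, and a ratio near two means a dimer. If the apparent mass climbs with loading concentration, I will fit a monomer–dimer equilibrium and calculate the proportions at 4 µM.

The loadings bracket his assay concentration, and the buffer and temperature match. I can report the strand number straight from this fit, with its uncertainty, and request no further experiments.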